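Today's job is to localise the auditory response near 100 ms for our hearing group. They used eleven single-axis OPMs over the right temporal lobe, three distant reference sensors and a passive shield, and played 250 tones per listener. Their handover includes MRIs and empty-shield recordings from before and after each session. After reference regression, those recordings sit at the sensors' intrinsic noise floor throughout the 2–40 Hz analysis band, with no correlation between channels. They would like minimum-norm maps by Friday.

My first thought is whether this little array needs homogeneous field correction. That projection earns its place when strong, nearly uniform interference survives reference regression, as it often can in a passive shield. Losing about half the sensor amplitude may then be a good bargain, because even more noise goes with it.

Such interference would show up as excess noise shared between channels. Here the regressed empty-shield data are uncorrelated and already at the intrinsic floor, across the band I need and on both sides of every session. There is no appreciable uniform residue to remove. The projection would take three of my eleven dimensions and part of the auditory field, so I will use the standard analysis.

1. I will notch the mains, filter at 2–40 Hz and remove faulty channels.
2. I will regress the references out of each scalp channel, just as was done for the empty recordings.
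3. I will cut epochs from −200 to 400 ms, reject those with blinks or movement, subtract the baseline and average.
4. I will estimate the noise covariance from the prestimulus periods, so that it includes ongoing brain activity.
5. I will register the sensors to each MRI, compute the ordinary lead field and obtain the minimum-norm estimate. The rank will equal the number of good scalp channels, since I have projected nothing out.
6. I will report signal-to-noise ratio as |peak mean − baseline mean| / baseline standard deviation, with windows chosen before I view the maps.
7. I will plot the norm of each cortical location's lead field beside the result. I expect a maximum near auditory cortex, and I will be wary of anything at the poorly sensed edge of coverage.

My methods note will say that reference regression was sufficient and will include the empty-shield spectra.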